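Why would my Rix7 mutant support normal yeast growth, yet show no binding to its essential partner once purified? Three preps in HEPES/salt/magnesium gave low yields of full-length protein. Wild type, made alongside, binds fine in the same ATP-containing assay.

Most likely the mutant loses its ability to bind during purification without nucleotide. In yeast it has millimolar ATP, chaperones and partners to support it, whereas your buffer, as described, has none of these. AAA+ mutants can depend on nucleotide more than wild type does, and ATP in the assay may come too late to rescue them. The repeatedly low yields fit this explanation.

I'd remake both proteins, splitting the cells before lysis and purifying half without nucleotide and half with 1 mM ADP in every buffer. Use 5 mM MgCl₂, 10% glycerol and 0.5 mM TCEP throughout, keeping your usual salt. You need both conditions because ADP may not help Rix7 and can change wild type too. If it fails, try 1 to 2 mM ATP instead. Work cold, finish in a day, avoid concentrating hard, and test binding before freezing, matching final ATP and ADP across assays. Compare the mutant with wild type purified the same way, and report both conditions. If you express in E. coli, induce at 16 to 18 °C. Quantify by Bradford, because nucleotide interferes with A280.

The quickest check is to run your existing mutant and wild type on analytical gel filtration with MgATP. Material in the void, or eluting later than wild type, points to aggregation or failed assembly. If protein is scarce, compare thermal shifts with no nucleotide, ADP and ATP, which also helps you choose the prep buffer.

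If the mutant proves folded and assembled but none of the preps binds, the next possibility is a real loss of affinity that cells tolerate. A modestly faster off-rate can erase a pull-down signal during washing, while additional contacts on the pre-ribosome sustain the interaction in vivo. Titrate the partner to about tenfold higher concentration, preferably in an equilibrium assay, and try ATPγS in case hydrolysis is releasing it.

Finally, make sure the mutant is the only Rix7 in your yeast by confirming loss of the wild-type copy and resequencing. Overexpression can hide a defect, so use the native promoter and spot dilutions at 20, 30 and 37 °C.

If the prep remains poor, compare co-immunoprecipitation from yeast lysates with nucleotide present. Binding there would point strongly to a purification problem, and I wouldn't call this residue a binding contact on the present evidence.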